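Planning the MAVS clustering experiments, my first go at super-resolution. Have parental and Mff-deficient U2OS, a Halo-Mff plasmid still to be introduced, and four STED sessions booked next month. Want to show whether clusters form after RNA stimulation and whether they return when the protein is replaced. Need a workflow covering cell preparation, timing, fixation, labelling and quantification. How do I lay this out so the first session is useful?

Use session one to establish labelling and timing in parental and knockout cells. Introduce Halo-Mff transiently about 24 hours before stimulation, giving controls equal empty vector, since DNA can itself induce interferon. Halo should be N-terminal and expression near parental. Stable Mff can become overphosphorylated at its AMPK site, restoring fission without MAVS clustering. This is uncertain in U2OS, so blot phospho and total Mff against parental before relying on a pool.

- Seed on #1.5H coverslips for 60% confluence.
- Transfect 1 µg/ml poly(I:C) for two, four and six hours, with lipid-only controls. Pilot this by confocal, using nuclear IRF3 to confirm that your parental and rescued U2OS respond.
- For rescue cells, label with 100 to 200 nM SiR Halo ligand for 30 minutes and wash before fixing.
- Fix in warm 4% formaldehyde for 15 minutes, permeabilise in 0.1% Triton for ten, and block in 3% BSA.
- With 775 nm depletion, stain MAVS with STAR 580 and TOM20 with STAR RED, moving TOM20 to confocal 488 when imaging Halo. Validate the MAVS antibody by knockdown, and mount in ProLong Diamond without DAPI.
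- Use 20 to 25 nm pixels and fixed settings, choosing cells without viewing MAVS.
- Measure cluster size, intensity and number per mitochondrial area, since Mff loss changes shape. Resting MAVS already forms Mff-dependent clusters, so compare unstimulated cells too, using one threshold throughout.

Bring two or three antibody dilutions and a secondary-only slide to session one. Use the other three sessions for independent repeats of all three groups, with and without RNA, analysing about 15 cells per condition blind.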